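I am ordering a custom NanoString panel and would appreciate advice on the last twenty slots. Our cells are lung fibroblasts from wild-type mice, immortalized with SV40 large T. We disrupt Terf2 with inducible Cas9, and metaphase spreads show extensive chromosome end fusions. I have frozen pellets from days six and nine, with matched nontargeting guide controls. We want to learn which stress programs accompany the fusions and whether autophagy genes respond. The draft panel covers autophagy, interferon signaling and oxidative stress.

Spend most of those slots on p53 targets, and expect them to rise. Large T lines are often treated as though they had no p53, but yours should retain the gene. Enough inhibition to immortalize a cell may be too little once many chromosome ends signal damage for days. Because a panel reports only what you put on it, your draft could miss one of the strongest responses.

1. Check the line's records for any acquired Trp53 loss, and sequence the gene if its history is unclear. Genetic loss would change this prediction.
2. Include Cdkn1a, Mdm2 and Gdf15, then fill the remaining slots from the Hallmark p53 set and a senescence set. You need several targets because Cdkn1a has other activators.
3. Before ordering, run quantitative PCR on spare pellets against their nontargeting controls. Expect a clear Cdkn1a increase. Mdm2 should rise too, although its magnitude is less predictable.
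4. Confirm by western blot that TRF2 and its partner RAP1 have declined.
5. Seed induced and control cells for colonies. Cells lacking TRF2 should stop proliferating, while those with a functional allele can take over and weaken the signal by day nine.
6. Normalize the panel counts to stable reference genes, compare each day with its own control, and look for a coordinated rise across the targets. Save ranked enrichment testing for whole-transcriptome data, since a small selected panel provides a poor background.
7. Interpret autophagy last. If those genes stay flat while p53 targets rise, you cannot simply say that large T switched p53 off. Confirm the negative result in primary fibroblasts if possible.

The supporting evidence is narrow, so let your pilot establish the effect sizes. Large T may still reduce the response, and proving that induction depends on p53 would require removing p53.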